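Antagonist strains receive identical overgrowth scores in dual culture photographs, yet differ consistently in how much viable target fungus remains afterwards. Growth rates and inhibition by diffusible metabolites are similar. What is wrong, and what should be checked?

Probably nothing is wrong, but equal coverage need not mean equal colonization. One strain may grow more densely or invade beneath the colony, unseen in photographs. Strains can also differ in killing through coiling, penetration and wall-degrading enzymes, or against sclerotia and submerged hyphae, which can survive beneath a convincing mat.

First rule out a recovery artefact, since antagonist carried into the viability assay can suppress surviving target. Mix a known amount of target with each strain just before plating on target-selective medium. Unequal recovery means you need better selection or washing.

If recovery matches, harvest and homogenize whole target colonies, including the overgrowth and the layer against the agar. Compare antagonist copies per colony by absolute qPCR, using a specific single-copy gene. More DNA suggests heavier colonization but does not prove killing.

On parallel plates, sample plugs for viability at fixed distances behind the contact line at three times, with target-only controls, and test any surface-sterilised sclerotia separately. Microscopy of vertical sections with a viability stain, followed by chitinase and glucanase assays, should help explain the difference. Rank strains by target survival.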